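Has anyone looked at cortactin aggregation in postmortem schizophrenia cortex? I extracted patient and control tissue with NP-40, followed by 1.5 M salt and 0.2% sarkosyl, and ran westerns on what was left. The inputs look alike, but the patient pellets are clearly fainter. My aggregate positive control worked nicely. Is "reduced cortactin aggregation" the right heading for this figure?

Not yet. Reprobe for actin, which typically survives those washes and probably brings functional cortactin along. Less binding could cut your band by half even if aggregates are more common in patients.

Repeat with a harsher series of Triton, dense sucrose, salt with DNase, and 0.5% sarkosyl. Compare groups only once actin is undetectable and your positive control still pellets. Precedent for a reversal is limited to one protein, so run both preparations side by side. Meanwhile, write "possible loss of cytoskeleton-bound cortactin" and state that aggregation could still be increased.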